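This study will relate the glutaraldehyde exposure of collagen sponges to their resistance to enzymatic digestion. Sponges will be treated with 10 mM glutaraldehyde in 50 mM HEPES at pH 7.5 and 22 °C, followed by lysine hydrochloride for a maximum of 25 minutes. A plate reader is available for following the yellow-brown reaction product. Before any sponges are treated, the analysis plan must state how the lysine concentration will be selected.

Selection will rest on early progress, since the largest dose need not be the quickest. The accompanying salt retards color development: in protein-free 15 mM phosphate with 15 mM glutaraldehyde (pH 7.0, 25 °C), the rate peaks near 50 mM, and 200 mM trails 20 mM.

We will test 20, 50, 100 and 200 mM in our own pH-matched reaction mixture without collagen. A further well will contain 50 mM plus 150 mM NaCl, equaling the highest dose in chloride, to show the effect of salt. Baseline-corrected absorbance at 437 nm will be recorded for an hour and divided by the high doses' common 24-hour value, assumed to mark complete conversion.

Will this guarantee the quickest quench in a sponge? It will not. It can be relied on to rank color formation in our solution, but a high dose might capture aldehyde equally fast while coloring late. Should residual aldehyde prove critical, we will compare 50 and 200 mM at matched pH and 25 minutes with a lysine-tolerant assay independent of this color. Otherwise, we will adopt the dose furthest along at 25 minutes and include that interval in exposure time.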